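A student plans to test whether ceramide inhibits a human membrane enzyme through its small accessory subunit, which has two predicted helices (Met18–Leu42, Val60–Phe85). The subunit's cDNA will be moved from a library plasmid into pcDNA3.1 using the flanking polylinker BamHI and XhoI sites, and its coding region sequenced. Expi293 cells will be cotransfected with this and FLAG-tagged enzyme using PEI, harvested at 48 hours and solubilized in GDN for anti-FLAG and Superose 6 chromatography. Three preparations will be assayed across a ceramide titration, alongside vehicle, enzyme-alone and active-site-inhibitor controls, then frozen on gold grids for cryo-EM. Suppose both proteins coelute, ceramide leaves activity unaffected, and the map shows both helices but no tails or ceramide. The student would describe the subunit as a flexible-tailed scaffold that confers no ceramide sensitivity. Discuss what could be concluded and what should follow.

Missing density could mean that the tails are mobile, but it could also mean that a tail was never made. The insert brings along whatever leader the library clone carried, and nothing described ensures a strong context at the first start codon. Ribosomes that skip a weak start continue scanning, and Met18 lies only about fifty nucleotides downstream, in frame. If that start is efficient, much of the product could lack residues 1 to 17 while retaining both helices. Coding-region sequencing would still look perfect.

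Such a protein could plausibly assemble, coelute and give exactly this map. The loss is roughly 2 kDa, invisible on Superose 6 and easy to miss on a gel without a full-length standard. If the amino terminus binds ceramide or transmits inhibition, its absence would explain the unchanged activity too. Proteolysis could do the same, and three preparations would simply repeat the defect. The active-site inhibitor shows only that the enzyme can be inhibited by another route.

Ceramide delivery is the other concern. Long-chain ceramide is almost insoluble in water and may enter GDN micelles slowly, so the nominal dose could greatly exceed what reaches the enzyme. A titration does not exclude that. Prior saturation with cellular ceramide seems less likely, since it should lower activity relative to enzyme alone and might leave density. Wholesale loss of the subunit is also unlikely, given coelution and two visible helices.

I would conclude only that this purified complex showed no response under these conditions, and withhold the flexible-tailed scaffold description. I am confident that truncation is not excluded, though unsure whether it occurs. First, the student should measure the purified subunit's intact mass and, if it is shortened, re-express it with a strong Kozak sequence and confirm full length. Second, the student should repeat the titration with verified full-length complex in liposomes containing premixed ceramide. Until then, there is a real risk of dismissing a true ceramide sensor.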